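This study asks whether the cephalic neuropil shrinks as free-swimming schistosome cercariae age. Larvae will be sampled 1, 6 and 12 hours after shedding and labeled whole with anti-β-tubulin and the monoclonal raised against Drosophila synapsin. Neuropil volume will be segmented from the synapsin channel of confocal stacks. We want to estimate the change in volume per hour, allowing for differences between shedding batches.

Segmented volume depends on epitope preservation, so Proteinase K will be excluded from all measured samples. Routine digestion would reduce synapsin signal, pushing voxels below threshold and mimicking a smaller neuropil. We could not assume that this error would be equal at every age.

Each sample will instead be fixed for 2 hours at a final formaldehyde concentration of 4%. After rinsing, it will spend 20 minutes in 1% SDS in PBS, at room temperature to keep the SDS dissolved. Antibody incubations, imaging settings and thresholds will be identical throughout.

An observer blind to age will check each staining run for neuropil, head cords, commissures and paired tail cords. Flame cells will not serve as the positive control, because their tubulin signal withstands digestion that often eliminates the neural signal. Weak runs will be repeated, still without enzyme.

Support for this preparation is descriptive, so we will first check that split aliquots give repeatable volumes. We will then regress volume on hours since shedding, with a random intercept for batch, and report the slope with its confidence interval.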